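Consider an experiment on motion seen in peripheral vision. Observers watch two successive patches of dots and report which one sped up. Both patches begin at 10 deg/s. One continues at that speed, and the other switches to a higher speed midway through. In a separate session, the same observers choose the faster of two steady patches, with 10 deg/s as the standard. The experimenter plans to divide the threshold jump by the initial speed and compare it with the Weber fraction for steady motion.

Before comparing such tasks, establish how far apart the two intervals end. When a jump runs from below the comparison speed to equally far above it, the final speeds differ by only half the jump. Quoting the whole jump then makes an equally sensitive observer seem about 1.4 to 2 times worse.

Here both patches begin at 10 deg/s. The jump is exactly the difference between their final speeds, and the initial speed is the standard. The planned calculation is therefore correct, and halving the jump would understate the threshold.

Fit proportion correct against jump size, read off the threshold at a chosen level such as 75%, and divide by 10 deg/s. For steady motion, fit against test speed minus 10 deg/s, read off the same level, and divide likewise. Compare the two fractions within observers and give a confidence interval for their ratio.

A reliably higher threshold for jumps can be reported as a real difference in performance between the tasks. The thresholds alone will not reveal whether observers saw the jump or judged the final speeds.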